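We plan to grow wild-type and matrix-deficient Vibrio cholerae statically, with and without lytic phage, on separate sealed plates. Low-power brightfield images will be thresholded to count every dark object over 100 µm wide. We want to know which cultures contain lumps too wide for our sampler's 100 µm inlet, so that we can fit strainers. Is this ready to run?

Best answer: Most people would worry about phage splashing into the controls, but your separate sealed plates deal with that.

The subtler issue is counting objects by outline, which lumps together structures of different origins. After lysis, matrix-deficient strains can form large aggregates that masquerade as biofilm and conceal a matrix defect.

You may well get those aggregates, but the mistake only arises if you call them biofilm. Your question is whether anything is too wide for an inlet, and an aggregate qualifies whatever holds it together.

Run it as written. Calibrate the pixel size, keep all objects over 100 µm, including the very largest, and fit strainers for the cultures that contain them.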